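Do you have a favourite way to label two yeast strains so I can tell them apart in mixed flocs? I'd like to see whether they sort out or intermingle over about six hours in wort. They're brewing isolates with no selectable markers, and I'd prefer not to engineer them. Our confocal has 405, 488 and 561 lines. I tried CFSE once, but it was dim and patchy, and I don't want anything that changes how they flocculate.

I'd use CellTrace Violet for one strain and CellTrace Yellow for the other, on your 405 and 561 lines. They mainly label internal proteins, whereas ConA binds the mannan that flocculins need.

Disperse fresh cells in 10 mM EDTA, wash into PBS, and stain 10 million cells/mL with 5 to 10 µM dye for 30 minutes at 30 °C. Clumps or residual wort could explain your patchy CFSE. Wash, then mix in wort containing calcium. The label should survive a few divisions.

These dyes also need esterases, so if they're dim, try Alexa Fluor 488 and 568 NHS esters, sparingly because they modify wall proteins.

Compare settling with unstained cells, swap the dyes, and mix one strain in both colours to see what true intermingling looks like.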